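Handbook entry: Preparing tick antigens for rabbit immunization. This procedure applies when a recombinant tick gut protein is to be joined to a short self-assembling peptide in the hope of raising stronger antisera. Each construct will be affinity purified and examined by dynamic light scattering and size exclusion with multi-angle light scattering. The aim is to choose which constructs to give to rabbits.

Sizing data come from light scattered by protein in buffer. They can miss an immune advantage: in mice, one viral receptor-binding domain carrying a β-annulus peptide outperforms unfused domain despite appearing largely monomeric. For tick proteins in rabbits, this procedure is untried.

1. Retain pure, soluble, folded fusions of any size, since cutoffs risk losing good ones.
2. Skip monomer isolation, since minor aggregates might contribute.
3. Immunize alongside unfused antigen, matching preparation, endotoxin, dose and adjuvant for a fair comparison.
4. Compare titers after priming and boosting, and advance fusions that win with two batches.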